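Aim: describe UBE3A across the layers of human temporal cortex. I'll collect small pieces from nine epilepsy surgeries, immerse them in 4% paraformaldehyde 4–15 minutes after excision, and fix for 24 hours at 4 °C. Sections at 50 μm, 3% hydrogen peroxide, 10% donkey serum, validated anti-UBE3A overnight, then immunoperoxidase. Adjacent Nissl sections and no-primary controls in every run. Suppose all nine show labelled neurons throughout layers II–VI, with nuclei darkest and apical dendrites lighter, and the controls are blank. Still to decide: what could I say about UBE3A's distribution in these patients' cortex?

I'd start by asking whether the pattern could arise between excision and fixation. Minutes of ischaemia can alter phosphorylation and move some signalling proteins, and fixative takes additional time to reach the centre of a block. But to create this picture, much of the UBE3A would have to disappear from the cytoplasm or enter nuclei, similarly in nine specimens with different delays. Its turnover is on a scale of hours or longer, and nuclear enrichment fits its known distribution in mature neurons. With small pieces immersed within 15 minutes, I don't think delay is a credible explanation.

Could the staining be background? Blank no-primary controls argue against endogenous peroxidase and secondary antibody binding, while the antibody's validation addresses off-target recognition. I see little reason to doubt the signal.

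Epilepsy and medication might affect expression, but that would matter for extrapolating to healthy cortex, and your question concerns these patients.

I would say that, in the sampled temporal cortex of all nine patients, UBE3A immunoreactivity occurs in neurons throughout layers II–VI, with the strongest labelling in nuclei and weaker labelling in apical dendrites. The adjacent Nissl sections support the layer assignments, and the pattern very likely reflects the distribution in life. I would keep that description qualitative, since peroxidase darkness does not give concentration ratios or establish that every neuron is positive.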